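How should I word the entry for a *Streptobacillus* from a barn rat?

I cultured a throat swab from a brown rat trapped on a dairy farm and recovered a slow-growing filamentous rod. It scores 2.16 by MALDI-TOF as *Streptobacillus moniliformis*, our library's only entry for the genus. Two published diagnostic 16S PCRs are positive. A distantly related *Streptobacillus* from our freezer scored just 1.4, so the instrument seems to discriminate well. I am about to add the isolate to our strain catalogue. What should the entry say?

Enter it as "*Streptobacillus* sp.", with "presumptive *S. moniliformis*" in the notes.

Your freezer strain shows only that the instrument rejects a distant relative. A sister species with roughly 90% genome identity can share enough protein peaks to exceed 2.0, and your library offers it no better match. It can also carry the primer sites for both PCRs. All three tests can thus agree on the wrong species. The host does not settle it, because rats carry divergent lineages too.

Here is how to reach a species name.

1. Sequence almost the entire 16S gene, including the first 300 bases, which hold most of the variation. Compare it with type strains. Expect a true member to be virtually identical. Sister lineages can exceed 98%, so cutoffs of 97% or 98% are too loose.

2. Sequence, align and concatenate *groEL*, *recA* and *gyrB*. Build a bootstrapped maximum-likelihood tree containing type strains and several confirmed isolates. Use the name only if yours lies inside the species cluster, since a well-supported branch next to it may be another species.

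3. If doubt remains, calculate average nucleotide identity against the type strain genome in both directions. The species boundary is 95–96%. Keep "sp." if no type strain matches.

4. Add spectra from sequence-confirmed strains to your library. Before relying on future calls, make sure the nearest relative separates, looking at a spectral dendrogram as well as the scores.

Skip biochemical panels and G+C content, as neither reliably distinguishes these species.

Your isolate may well be *S. moniliformis*. Evidence for false matches is thin, other labs report mixed results, and the error rate is unknown. You can check your own system by running the closest confirmed relative you can obtain and seeing what name it receives.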